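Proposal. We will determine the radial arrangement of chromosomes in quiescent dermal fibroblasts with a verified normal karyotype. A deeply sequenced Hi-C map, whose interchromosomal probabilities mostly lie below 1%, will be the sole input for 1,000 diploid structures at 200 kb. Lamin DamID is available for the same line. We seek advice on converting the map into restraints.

Review. Rearrangements masquerading as contacts are the familiar objection, but the karyotype largely answers it. I am more struck by how much of your evidence is individually slight. Any admission standard based on strong signals would reject that whole category, true and false alike. Geneticists meet this when they raise a microarray score threshold and lose real deletions that simply span few probes.

Your counterpart to those short deletions is the mass of infrequent contacts between chromosomes. A customary 1% noise filter would remove much of what positions each chromosome, and you would attribute the distorted arrangement to quiescence.

Please specify a separate interchromosomal cutoff of about 0.002. Relaxing to 0.008 is insufficient, because contacts occupying only a handful of structures are essential in aggregate. Work downward in probability, alternating contact assignment and coordinate optimization until each stage converges. The recommended value has not been tested against ligation noise, so keep your DamID out of the initial fit and use it to judge the radial profiles.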